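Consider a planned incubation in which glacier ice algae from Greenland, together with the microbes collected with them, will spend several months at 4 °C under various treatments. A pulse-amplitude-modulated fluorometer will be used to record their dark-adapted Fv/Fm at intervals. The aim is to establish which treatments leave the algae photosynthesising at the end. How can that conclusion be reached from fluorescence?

Fluorescence readings arise because light absorbed by chlorophyll can drive photochemistry, become heat or be re-emitted. A saturating pulse briefly closes the photosystem II reaction centres, removing the first route and raising fluorescence.

Begin in darkness. After at least 5 minutes, the centres able to open are open, and fluorescence sits at F0. A pulse lifts it to Fm. The fraction Fv/Fm = (Fm − F0)/Fm estimates potential photochemical efficiency.

Notice that this requires the centres to close only once. Photosynthesis requires them to pass electrons onward and reopen continually, which the ratio never tests. The distinction matters in these communities: five months at 4 °C leaves Fv/Fm at roughly 0.5 with no measurable transport. What produces that remaining signal is still an open question.

To test continued flow, switch on a light of irradiance E. Fluorescence now has the value F, and a pulse raises it to Fm′. The operating efficiency is (Fm′ − F)/Fm′, which approaches zero when the pulse finds no further centres to close.

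Next, turn efficiency into a rate. Multiply by the photon supply, and by 0.5 on the convention that half goes to photosystem II:

rETR = 0.5 × E × (Fm′ − F)/Fm′.

The rate is relative because absorption has not been measured.

Since the rate depends on light, repeat the measurement through nine 20-second steps from 0 to 3,480 µmol photons m⁻² s⁻¹. This is a rapid light curve, and its maximum is rETRmax. Obtain one with every Fv/Fm reading from day zero, so that later maxima have a reference.

Finally, a small difference between F and Fm′ can vanish in noise. For flat curves, first try concentrated cells and gentler steps, and measure both a filtered blank and active algae diluted to the same raw fluorescence.

Describe a treatment as active only where transport is measurable. Where you have just the ratio, state that variable fluorescence persists.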